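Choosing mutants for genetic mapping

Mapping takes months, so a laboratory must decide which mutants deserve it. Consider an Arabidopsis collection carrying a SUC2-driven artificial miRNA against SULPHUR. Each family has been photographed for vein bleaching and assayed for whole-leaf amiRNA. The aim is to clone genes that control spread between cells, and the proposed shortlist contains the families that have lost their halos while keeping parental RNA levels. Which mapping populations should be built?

A halo arises by two routes. Some amiRNA spreads locally from companion cells, while some enters sieve elements in older leaves, mostly through primary plasmodesmata, and unloads in young ones. A plant with defective secondary plasmodesmata may therefore keep its halos and miss the shortlist.

Before mapping, cross candidates, including those with merely weakened halos, to a fertile, clearly bleached, single-locus line expressing the amiRNA from ATML1. Recover homozygous mutants without the SUC2 construct. The source is now the epidermis, which has little chlorophyll, so visible bleaching requires passage through secondary plasmodesmata. Divide chlorotic area by total rosette area and compare with the reporter parent. Expect only partial regreening, because enzymes are often redundant and severe defects are lethal. Ideally, SULPHUR mRNA stays at parental levels in the epidermis while rising in whole leaves.

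The abundance filter also needs changing, since some movement mutants contain less amiRNA. Divide mesophyll amiRNA by epidermal amiRNA, and retain families whose ratio is below the parent's. Build mapping populations from the regreened families that these tissue measurements support.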